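Beyond an optimum, forcing a step harder yields less of what is wanted.

Certain peptides form fibres that light can polymerise. Removing their charge strengthens assembly but can reduce polymerisation, probably because the molecules no longer sit in the geometry that the reaction requires.

Adult lung organoids show strong markers of gas-exchanging cells when growth factors are withdrawn and a fate-switching drug is added. For unknown reasons, they can also become unhealthy and hard to separate alive. The two cases share a pattern, with no common mechanism known.

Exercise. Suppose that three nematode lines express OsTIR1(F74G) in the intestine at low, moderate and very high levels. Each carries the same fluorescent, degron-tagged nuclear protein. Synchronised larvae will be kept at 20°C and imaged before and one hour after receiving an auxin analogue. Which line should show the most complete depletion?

Solution. The series reaches an extreme, where output may already have turned downward. Receptor level is the forcing, like charge removal or factor withdrawal. Target destruction is the payoff, like polymer or live cells. Bright receptor staining would no more guarantee success than strong organoid markers do, and automatically choosing the highest line could sacrifice depletion.

The winner cannot be deduced, but the moderate line may equal or beat the highest. In budding yeast, the very strong TDH3 promoter can leave more target than moderate ADH1, while causing more loss without auxin. Test that suspicion in worms by comparing untreated signals with receptor-free animals, then calculating each line's background-corrected fraction remaining. Keep whichever leaves least with acceptable basal loss.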